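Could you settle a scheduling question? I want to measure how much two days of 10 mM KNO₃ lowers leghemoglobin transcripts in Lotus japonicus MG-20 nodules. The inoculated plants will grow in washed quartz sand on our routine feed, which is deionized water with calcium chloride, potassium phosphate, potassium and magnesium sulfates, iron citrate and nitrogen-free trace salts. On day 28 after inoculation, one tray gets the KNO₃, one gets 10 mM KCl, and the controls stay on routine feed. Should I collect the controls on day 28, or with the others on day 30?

Collect them on day 30. Lb1 and Lb2 expression falls as Lotus nodules age, so an earlier control could let two days of aging pass for part of the nitrate effect.

Before accepting a routine feed as a control, I always read its ingredients. Some contain 0.5 mM nitrate because nodules still form at that level. Yet in MG-20 raised without nitrate, two days of that dose can already lower leghemoglobin transcripts, making a stronger treatment look less effective. Your feed has no nitrate source, so that problem does not arise, and your three trays are enough.

Pick and freeze nodules from all trays in one session, keeping each plant separate. Assay the leghemoglobin genes individually by qRT–PCR, using primers in the untranslated regions to tell Lb1 from Lb2. Divide each quantity by the geometric mean of two stable references, such as ubiquitin and eIF4A. The KCl tray will show whether salt alone contributes.

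Go ahead with your usual feed, and report each change against the day 30 controls.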